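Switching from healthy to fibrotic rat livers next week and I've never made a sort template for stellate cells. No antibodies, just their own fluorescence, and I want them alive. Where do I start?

Build the template around vitamin A autofluorescence, and set it up on a healthy liver this week if you can. Use 355 nm excitation with a filter near 450/50, or 405 nm if you have no UV laser. Enrich first with your usual digestion and density gradient, allowing somewhat longer digestion for fibrotic tissue.

Start with forward against side scatter to remove debris, keeping side scatter on a log scale so the granular cells stay visible. Follow with a generous singlet gate, then exclude dead cells with DRAQ7 at about 3 µM. Avoid DAPI, which shares the retinoid channel. Finally, plot retinoid signal against 488-excited green and take the blue-bright population. Macrophages in fibrotic liver tend to glow in both channels, but so can enlarged stellate cells if the liver is also fatty, so look before discarding them. Cells from the gradient pellet make a handy, mostly negative reference.

Expect the fibrotic cells to be dimmer and more spread out, because activated stellate cells lose retinoid. They are also denser, so check below your usual band. Keep the voltages fixed, but collect bright and dim fractions separately at first. Don't chase the very highest scatter, where you find doublets and, in fatty mouse liver, green stellate cells that emerge opaque and without distinct droplets. Rats may differ, but if you see those, test-sort medium and high bands on a linear side scatter axis and cap the gate where opaque cells take over.

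For survival, use a 130 µm nozzle at about 10 to 12 psi, or 100 µm at 20 psi if that's all there is. Filter through 70 µm mesh and run 2 to 5 million cells per ml, cold and shaded, in calcium-free HBSS with 1% BSA. Keep to around 2,000 events per second and collect into serum-coated tubes containing medium with 20% serum.

Sort a few thousand first and check for distinct droplets whose fluorescence fades quickly under UV. Check attachment the next day, and stain a spare well for desmin and CD68 to confirm purity. Keep some gradient-only cells too, as they're your fallback if sorting proves too harsh, and may retain activated cells that the gate misses.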